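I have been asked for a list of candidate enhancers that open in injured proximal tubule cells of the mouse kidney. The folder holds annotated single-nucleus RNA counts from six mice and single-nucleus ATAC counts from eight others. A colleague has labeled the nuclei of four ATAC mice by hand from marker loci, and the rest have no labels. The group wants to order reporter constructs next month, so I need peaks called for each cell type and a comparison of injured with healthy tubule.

Every peak list will inherit my mistakes in naming nuclei, so the labels come first. I will run GLUE on counts with its peak–gene graph, withholding cell types. Afterward, each ATAC nucleus gets the majority label of its 30 closest RNA nuclei.

My instinct is to add a cell-type classifier during training to pull injured and healthy cells apart. But that addition seldom improves transfer, and with GLUE I should expect worse calls, even for types both assays contain. Perhaps it arranges the space around expression differences that chromatin does not follow, though that explanation is untested. A prettier RNA plot would not tell me whether healthy nuclei were diluting my injured pool.

If I try it anyway, I will add λ times the RNA cross-entropy to the loss and compare against λ = 0, with identical seeds and voting. Two hand-labeled mice can select λ, and the other two can judge it by mean recall over shared types. Kidney could be an exception, but unless the gain exceeds the scatter between runs, I am calling peaks from the unsupervised labels.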